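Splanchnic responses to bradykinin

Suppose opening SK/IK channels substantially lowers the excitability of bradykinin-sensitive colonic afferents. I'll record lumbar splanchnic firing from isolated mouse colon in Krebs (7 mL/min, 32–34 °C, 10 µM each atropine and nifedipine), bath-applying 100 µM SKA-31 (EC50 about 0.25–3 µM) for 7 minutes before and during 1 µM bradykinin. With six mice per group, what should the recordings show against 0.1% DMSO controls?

The straightforward expectation is a smaller bradykinin response with SKA-31. Bradykinin excites colonic afferents mainly through B2 receptors, so the DMSO controls should show a clear rise in firing that peaks within a few minutes and then subsides. SKA-31 makes SK and IK channels more sensitive to calcium, increasing the potassium current that opposes depolarization and lengthens the interval between spikes. If that substantially lowers excitability in these fibres, the same stimulus will produce fewer action potentials.

This could fail if too little active drug reached the endings, since an intact colon presents diffusion barriers and binding sites that isolated cells do not. However, 100 µM is roughly 30 to 400 times the quoted EC50. The concentration at the endings would have to be about 97% below that in the bath just to fall to the EC50 of the least sensitive channels, and even a tenth of the bath level would activate them strongly. SKA-31 is a small, fairly lipophilic molecule, and many bradykinin-sensitive splanchnic endings lie on vessels in the mesentery and the thin colonic wall, within roughly minutes of the bath by diffusion. Pretreatment supplies 49 mL of protein-free solution, and delivery continues throughout the challenge. Nothing here suggests degraded compound, so inadequate exposure is unlikely to hide a substantial effect. Atropine and nifedipine, present in both groups, suppress contractions and make the firing easier to attribute to the afferents themselves.

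The expectation therefore holds. SKA-31 preparations should show a lower peak rise above baseline and fewer total bradykinin-evoked spikes than the DMSO controls, possibly with a dip in spontaneous firing during pretreatment. Compare the baseline-subtracted peak and area under the response, treating each mouse as one observation. The exact reduction can't be predicted from these figures, but the average response should be clearly blunted.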